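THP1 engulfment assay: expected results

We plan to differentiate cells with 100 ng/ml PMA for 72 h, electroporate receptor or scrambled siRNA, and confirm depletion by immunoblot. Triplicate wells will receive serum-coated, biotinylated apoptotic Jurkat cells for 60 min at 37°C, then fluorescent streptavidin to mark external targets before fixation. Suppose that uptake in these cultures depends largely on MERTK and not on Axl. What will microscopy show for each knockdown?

Streptavidin cannot cross an intact macrophage membrane, so when added before fixation it labels exposed Jurkat cells while fully engulfed ones remain unstained. Serum supplies protein S, which bridges phosphatidylserine on the apoptotic targets to MERTK.

Scrambled controls will therefore show many macrophages containing streptavidin-negative targets, along with some bright, surface-bound ones. MERTK knockdown will markedly reduce both the percentage of macrophages that engulf and the number of internal targets per macrophage. A larger share of the remaining associated targets will be streptavidin-positive, since other receptors can still tether them. Some uptake will persist through residual MERTK and other pathways. Axl knockdown will look essentially like the scrambled control.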